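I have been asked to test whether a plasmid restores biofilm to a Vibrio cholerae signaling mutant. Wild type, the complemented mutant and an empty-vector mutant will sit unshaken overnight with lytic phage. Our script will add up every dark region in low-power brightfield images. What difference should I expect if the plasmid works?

The script recognises shapes without asking what they contain, which lets unrelated structures into the count. I remember that round holes in bone grafts can be scored as fat when they are probably leftover gel.

My false objects would be the large aggregates that matrix-deficient cells can form after lysis. They would lift the empty-vector baseline, so successful rescue might show little gain, or even a loss. I could discard a working plasmid.

I will add a matrix-null strain, with and without phage, and use its aggregates to set a maximum object area that still admits mature wild-type colonies. With that limit on every well, the treated null should read near zero and rescue should appear as a rise. I will confirm it by staining matrix.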